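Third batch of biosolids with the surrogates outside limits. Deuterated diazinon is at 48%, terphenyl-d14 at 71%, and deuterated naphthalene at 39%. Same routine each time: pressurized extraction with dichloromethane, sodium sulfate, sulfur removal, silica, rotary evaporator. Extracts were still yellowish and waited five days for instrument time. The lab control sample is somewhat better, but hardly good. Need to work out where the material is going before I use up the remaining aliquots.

My best bet is two separate losses: naphthalene in the rotary evaporator, and diazinon on the silica or in sulfur removal. Terphenyl at 71% suggests extraction is broadly working, and the poor control sample says the procedure is largely responsible, with matrix adding to it. I can test most of this without touching the remaining aliquots.

First I'll reinject an existing extract beside a fresh standard, check the surrogate spiking solution, and run the extract diluted fivefold. If the standard tails or dilution improves recovery, the yellow residue is affecting the measurement, and I need a new liner, a column trim and better cleanup. The five days are a minor suspect if the vials were sealed, cold and dark.

Next I'll spike solvent in duplicate and take it through evaporation alone, sulfur removal alone and silica alone, adding internal standard at the end. The cleanup tests should be concentrated as little as possible so evaporation doesn't confuse them. I'll also collect an extra, more polar silica fraction separately.

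If evaporation loses naphthalene, I'll keep the bath near 30 °C with gentle vacuum, add isooctane as a keeper, stop at about 5 mL and finish under light nitrogen to 1 mL, never to dryness. Kuderna-Danish with a Snyder column is the fallback. If diazinon turns up in the extra fraction, I need a stronger eluent, such as 10 to 20% acetone in hexane. If it disappears during sulfur removal, which is a risk with fine copper powder, I'll try acid-activated, well-rinsed 10 to 40 mesh granules, refrigerated overnight. These largely spare diazinon, probably because they have less surface, but I'll need to confirm recovery and sulfur removal in a spiked biosolids extract. Failing that, I'll split off the pesticide portion beforehand or use GPC. That would remove both sulfur and much of the lipid.

If all three steps pass, I'll spike clean sand and check the extraction cell seals, collection vials and sodium sulfate rinses. Wet biosolids also need thorough mixing with diatomaceous earth, and may extract better in 1:1 dichloromethane/acetone. Once a full control sample passes, I'll commit one aliquot, keep half its raw extract in reserve and book the instrument beforehand.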